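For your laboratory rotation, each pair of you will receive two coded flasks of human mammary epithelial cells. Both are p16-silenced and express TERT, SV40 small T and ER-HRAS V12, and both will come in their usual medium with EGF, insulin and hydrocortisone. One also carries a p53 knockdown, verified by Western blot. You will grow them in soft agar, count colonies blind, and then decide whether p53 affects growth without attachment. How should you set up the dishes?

Wash off that medium, and give the cells no EGF, insulin or hydrocortisone for three days. I know your instinct is to keep them well fed. But with those three present all along, even the cells with intact p53 make lots of colonies. Your two flasks would look much alike, and you'd tell me p53 doesn't matter.

So pour 2 ml of 1% agar, and over it put 20,000 cells in 2 ml of 0.4% low-gelling agarose in DMEM with 10% fetal calf serum. Yes, you keep the serum. Switch RAS on that same day with 1 ml of DMEM containing 500 nM 4-hydroxytamoxifen. Three days on, swap that liquid for fresh inducer medium with 5 ng/ml EGF, 5 µg/ml insulin and 500 ng/ml hydrocortisone. Feed again after a week, and score at two weeks.

I can't tell you this is proven to beat continuous feeding side by side, but you should see sparser controls and substantially more knockdown colonies. Use the late addition, and state in your conclusion that the effect follows transient supplement withdrawal.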